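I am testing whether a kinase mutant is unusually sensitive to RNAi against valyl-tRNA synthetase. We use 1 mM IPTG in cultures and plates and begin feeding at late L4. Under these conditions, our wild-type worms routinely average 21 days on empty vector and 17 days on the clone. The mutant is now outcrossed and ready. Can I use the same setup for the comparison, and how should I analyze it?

A quick verdict that 1 mM is too strong would confuse the inducer concentration with the severity of the stress. Silencing an essential gene hides sensitivity when it overwhelms both genotypes, a concern when wild type loses something like 40% of its lifespan. Your wild type loses 1 − 17/21, or about 19%. That is a clear but modest effect, with room for a sensitive mutant to do worse.

Go ahead with your existing conditions. Run both genotypes side by side on the clone and on identically induced empty vector, keeping your usual induction time and bacterial density. Around a hundred animals per group is reasonable, and the experiment should be repeated independently.

Compare the treated survival curves with a log-rank test. Calculate the mutant's proportional loss from its own vector control, as above, so that general frailty is not mistaken for sensitivity. Confirm similar knockdown by qRT-PCR. A reliably larger loss supports greater sensitivity. If the losses match, report that you detected no difference under these conditions, with a confidence interval.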